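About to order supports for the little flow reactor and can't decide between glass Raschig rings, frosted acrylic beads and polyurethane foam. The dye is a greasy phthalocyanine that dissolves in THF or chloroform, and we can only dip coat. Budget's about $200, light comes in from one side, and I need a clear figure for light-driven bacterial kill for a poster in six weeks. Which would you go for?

I'd buy the glass Raschig rings. They tolerate both solvents, transmit light and can be stripped and recoated. THF and chloroform attack acrylic and swell polyurethane, and foam also shades itself and traps bacteria, muddying your kill figure.

Choose rings around 4 to 6 mm and order enough for three beds, which should fit your budget. Keep the bed only 1 to 2 cm deep along the light path, with foil behind it. Wash with detergent, rinse with water and acetone, and dry thoroughly. In a fume hood, dip in about 1 mg/mL dye, drain and dry overnight. Aim for a pale, even tint, since thick phthalocyanine films aggregate and lose activity.

Flush with buffer overnight and check for shedding. If the film peels, roughen the glass. If it holds but kills poorly, try dipping in 2% polystyrene in chloroform with about 1% dye by polymer weight. Small glass beads are a good substitute if your channel is too narrow for rings.

For the poster, recirculate a small volume of a Gram-positive organism such as Listeria innocua at about a million CFU/mL under red LEDs, sampling over two hours. Compare coated and bare rings, lit and dark, in three independent runs. Your kill figure is the log reduction with lit coated rings minus that with dark coated rings, provided the bare pair shows that light alone does little. Report the bare loss separately, since bare rings, especially if roughened, may catch cells that coated ones don't. Try a handful in a dish during the first week, while there's still time to change the coating.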